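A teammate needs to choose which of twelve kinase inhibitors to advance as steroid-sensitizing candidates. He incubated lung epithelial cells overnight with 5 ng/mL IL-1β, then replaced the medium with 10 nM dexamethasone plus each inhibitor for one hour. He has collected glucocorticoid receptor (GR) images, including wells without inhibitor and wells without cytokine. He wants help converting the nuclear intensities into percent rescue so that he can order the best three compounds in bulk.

These plates may contain no deficit to rescue, because the challenge medium lacked IL-1β. Inhibition appears to need prior exposure together with ongoing signaling. Expect nuclear GR near 100% of the steroid-only value after washout, compared with about 70% when the cytokine remains. Modest overnight receptor depletion will not reliably preserve the effect. Percent rescue divides by the deficit, so a deficit near zero would make his scores mostly noise.

He should establish the assay before ordering anything.

1. Record the contents of each medium in his protocol and any precedent, and take expectations only from a matching schedule.
2. Run steroid-only, pretreatment-only, co-treatment-only and continuous arms with identical medium changes, plus vehicle and cytokine-only controls. The essential change is adding 5 ng/mL IL-1β again with the steroid in the continuous arm.
3. Express each arm as 100 × its nuclear intensity / steroid-only nuclear intensity. Across independent experiments, calculate (continuous − pretreatment only) − (co-treatment only − steroid only). A negative value indicates more than additive inhibition.
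4. Report nuclear and cytoplasmic signals separately and measure total GR, since receptor abundance may change as well as transport.
5. Confirm the deficit by fractionation and immunoblotting, cytokine titration, and reversal with 1 µg/mL IL-1 receptor antagonist.
6. Retest the compounds under continuous exposure, calculating rescue as 100 × (continuous with inhibitor − continuous) / (steroid only − continuous).
7. Check the leading compounds against several genes, including FKBP51, TTP and IRF8. GILZ and DUSP1 can be spared at this steroid dose and could hide resistance if used alone.

The expected sizes come from one cell line and one washout schedule, and a small lasting deficit is possible. He should judge his existing plates against a continuous arm that shows inhibition and, if persistence matters to the project, vary the delay between washout and challenge.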